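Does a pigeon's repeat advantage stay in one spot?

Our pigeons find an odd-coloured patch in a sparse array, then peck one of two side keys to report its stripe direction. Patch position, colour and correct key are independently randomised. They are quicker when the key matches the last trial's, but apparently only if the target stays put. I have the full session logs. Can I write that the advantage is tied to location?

Not yet, because responses two or more trials old may help at other locations even when the latest does not. Evidence is slim and comes from humans, so check your birds.

Fit lags one to eight together, including key match, position history, their interaction and colour match. Estimate the different-position benefit at lag one and over a preselected older window. Your claim requires both intervals to exclude a meaningful benefit.

Then compare AIC for three models in which fading response history transfers everywhere, acts only at the same position, or weakens with distance as exp(−d/σ).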